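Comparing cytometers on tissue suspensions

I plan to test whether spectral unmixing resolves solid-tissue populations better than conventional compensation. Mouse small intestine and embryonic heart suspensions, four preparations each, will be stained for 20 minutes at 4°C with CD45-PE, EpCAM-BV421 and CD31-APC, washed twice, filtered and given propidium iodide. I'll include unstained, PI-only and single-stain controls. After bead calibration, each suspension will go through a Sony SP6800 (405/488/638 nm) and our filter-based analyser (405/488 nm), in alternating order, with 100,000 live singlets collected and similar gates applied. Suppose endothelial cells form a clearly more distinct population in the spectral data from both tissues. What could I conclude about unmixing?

Your comparison isolates unmixing only if both instruments can see the endothelial label. Ordinary differences in detectors and optics would probably have a modest effect on a marker as bright as CD31, but the difference in lasers is much larger. APC absorbs maximally near 650 nm, so the SP6800 excites it efficiently at 638 nm, while your analyser's 405 and 488 nm lines barely excite it. Endothelial cells will therefore sit in or near the negative population on the analyser. Neither bead calibration nor compensation can restore that signal, and your APC single stain should look almost blank there.

Spectral handling of tissue autofluorescence may give a real benefit too, but the missing red laser is enough to produce the whole difference in both tissues.

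You could therefore conclude nothing about unmixing from this result, which most likely reflects APC excitation. Move CD31 to a dye that both instruments excite well, such as BB515 or FITC, and run both with only 405 and 488 nm, or use a conventional analyser with a red laser. To isolate the analysis itself, also bin the SP6800's raw channels into conventional bands and compare compensation with unmixing on the same events.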